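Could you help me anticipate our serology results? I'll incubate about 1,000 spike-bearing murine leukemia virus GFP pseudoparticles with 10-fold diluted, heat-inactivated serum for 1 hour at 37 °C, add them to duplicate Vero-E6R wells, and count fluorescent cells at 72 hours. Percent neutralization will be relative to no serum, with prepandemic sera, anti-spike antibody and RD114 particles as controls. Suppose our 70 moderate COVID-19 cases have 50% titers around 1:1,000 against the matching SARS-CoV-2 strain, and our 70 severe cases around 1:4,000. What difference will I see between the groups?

A fourfold difference in titer suggests that the severe group should show clearly stronger neutralization, and it would if you tested near those titers.

One possible complication is that pseudoparticles differ from authentic virus in spike density and entry, so their sensitivity to antibody may differ. They generally rank sera similarly, though, and even a severalfold shift would matter little here, because your 1:10 dilution is 100 times more concentrated than the moderate group's 50% point and 400 times more than the severe group's.

That excess is the real difficulty. Assuming a simple inhibition curve with a slope of one, you would get roughly 99% and 99.75% neutralization. Even if all 1,000 particles gave a fluorescent cell without serum, you would be comparing about ten cells with two or three. Steeper curves would leave almost none, and counting noise, background and any resistant fraction would blur what remained. Your controls can establish specificity, but cannot restore the lost range.

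To recover the difference, run threefold dilutions from about 1:30 to 1:65,000 and fit a 50% titer for each serum. If you can afford only one dilution, about 1:2,000 would give roughly 33% versus 67%.

As planned, both groups will show nearly complete neutralization and look practically the same, despite their real fourfold difference.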